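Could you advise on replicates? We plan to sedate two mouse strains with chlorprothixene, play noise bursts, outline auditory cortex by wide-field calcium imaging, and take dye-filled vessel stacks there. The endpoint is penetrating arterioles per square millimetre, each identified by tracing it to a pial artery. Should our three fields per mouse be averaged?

You are imaging vessels under a drug that may act on them, which can mislead whenever the result depends on how they respond. Chlorprothixene can nearly abolish sound-evoked dilation while calcium responses look almost normal. Labs differ on this, so check it in any future dilation study.

Your endpoint, however, is a count. An arteriole that fails to widen is still there and still joins the same artery, and your outline comes from the largely spared calcium signal.

Keep the sedation as planned. Divide each animal's total count by its total sampled area, and compare strains with the mouse as the replicate.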